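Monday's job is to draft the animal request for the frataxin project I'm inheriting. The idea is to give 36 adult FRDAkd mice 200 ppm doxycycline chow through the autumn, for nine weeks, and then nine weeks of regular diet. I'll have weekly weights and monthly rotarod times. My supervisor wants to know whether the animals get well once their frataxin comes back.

I can't assume it will come back. These mice can get heavier and steadier after withdrawal with brain frataxin around a quarter of normal and little returning in heart or muscle. Labs see different results, so I'll blot each affected tissue at the first improvement, against wild-type and continued-knockdown mice.

Even that won't tell me the cause, because the diet change also removes doxycycline. Recovery with the drug still present would show that frataxin is enough. I'll request extra mice to stay on medicated chow, give them an shRNA-resistant transgene or empty vector, and compare them with the withdrawal group.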